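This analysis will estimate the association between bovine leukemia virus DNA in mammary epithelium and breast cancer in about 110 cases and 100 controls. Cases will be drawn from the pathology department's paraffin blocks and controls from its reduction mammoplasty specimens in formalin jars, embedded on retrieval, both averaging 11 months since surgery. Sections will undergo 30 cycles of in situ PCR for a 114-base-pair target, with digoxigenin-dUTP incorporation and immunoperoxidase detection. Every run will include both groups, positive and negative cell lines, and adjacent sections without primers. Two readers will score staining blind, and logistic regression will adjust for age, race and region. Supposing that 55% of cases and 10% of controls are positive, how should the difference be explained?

Let's follow each specimen through those 11 months. A case was probably fixed for a day or two and then stored in paraffin, where DNA changes slowly. A control sat in formalin throughout. The specimens are the same age, but their fixation times differ by a factor of roughly a hundred or more.

Over months, formalin builds up crosslinks and base modifications, and any acidification adds depurination and strand breaks. We lose both amplifiable template and polymerase access to it. A 114-base-pair target tolerates routine fixation, but cannot be relied on after this much. Could the loss be large enough? If both groups were really 55% positive, we would need to miss about four in five positive controls, which is entirely plausible.

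Would our run controls warn us? The cell lines show that the reaction works on separately prepared material. The no-primer sections reveal false signal from labelling of damaged DNA. Neither shows that a negative breast section contained amplifiable DNA. Regression cannot rescue us either, because storage method coincides completely with case status.

Our likeliest explanation is therefore false negatives in the controls from prolonged fixation. The crude odds ratio of 11 cannot be taken as evidence of a viral association, although a real one is not excluded. We should use reduction specimens embedded promptly after surgery, and require both groups to amplify a similarly sized single-copy human target in situ. Running that target on the present sections should show the jar specimens failing disproportionately.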